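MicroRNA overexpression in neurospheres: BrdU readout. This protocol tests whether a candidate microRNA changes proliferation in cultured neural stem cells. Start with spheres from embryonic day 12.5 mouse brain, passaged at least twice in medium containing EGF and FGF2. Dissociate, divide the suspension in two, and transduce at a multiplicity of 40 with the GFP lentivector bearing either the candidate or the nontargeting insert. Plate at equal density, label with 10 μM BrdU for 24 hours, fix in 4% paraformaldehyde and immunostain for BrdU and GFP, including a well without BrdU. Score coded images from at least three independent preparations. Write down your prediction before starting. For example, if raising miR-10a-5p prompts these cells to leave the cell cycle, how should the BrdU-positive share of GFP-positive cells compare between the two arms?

We can build the prediction from what BrdU records. A cell becomes positive if it spends time in S phase during our 24-hour window. Embryonic neural progenitors in EGF and FGF2 cycle briskly, so many control cells should label, while a cell that withdrew before the window opened will stay negative. By scoring only GFP-positive cells, we restrict the comparison to those expressing the vector.

Could the virus or GFP itself slow the cells? At a multiplicity of 40, some stress is plausible. However, we split one suspension and give both halves the same backbone, reporter and dose, so that burden is shared. To create a false difference, one viral stock would have to be substantially more toxic than the other. To hide a real one, transduction would have to nearly stop the controls from cycling. Nothing here suggests the first, and we would see the second directly as poor control labelling.

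What about timing? A cell that copies its DNA and then exits during the pulse still counts as positive, so labelling immediately after infection would blunt the difference. But we already need time for GFP to become scorable, and the microRNA accumulates over a similar period. Starting the pulse once GFP is established, typically after two or three days, deals with this. A long pulse can also conceal modest slowing, because slower cells still reach S phase eventually. Our hypothesis is actual exit, though, and cells that have left the cycle remain unlabelled however long we wait.

We should therefore write down that the BrdU-positive share of GFP-positive cells will be lower with miR-10a-5p than with the nontargeting insert. The size of the drop will depend on how many cells withdraw before labelling. That result would support reduced proliferation, although it wouldn't tell us whether the cells had differentiated or become quiescent.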